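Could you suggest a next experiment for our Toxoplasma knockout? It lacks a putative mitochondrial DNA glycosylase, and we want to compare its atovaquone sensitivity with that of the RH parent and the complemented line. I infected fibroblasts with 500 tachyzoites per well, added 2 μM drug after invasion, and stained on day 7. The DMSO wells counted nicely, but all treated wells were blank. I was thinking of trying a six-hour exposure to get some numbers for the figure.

Reporting zero survival could mean counting living parasites as dead. A mitochondrial repair mutant may survive atovaquone while growing too slowly to clear a plaque in a week. Your six-hour exposure would measure recovery after washout, so keep the dose and lengthen the incubation.

1. Infect as before, allow 4–5 hours for invasion, and replace the medium with drug or DMSO. Leave it on until fixation.
2. Plate the DMSO controls separately and fix them on day 7, before plaques merge.
3. Fix one treated set on day 5. Abundant plaques then suggest resistance, whereas exclusively late plaques suggest tolerance.
4. Examine spare treated plates at high magnification on days 5 and 7. Clusters of healthy vacuoles indicate survivors.
5. Leave the main treated plates undisturbed, then fix all three lines together around day 12 with methanol and stain with crystal violet.
6. Count even small plaques, calculate 100 × treated plaques / DMSO plaques for each line, and report both fixation days.

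That timing rests on one mutant lineage, so let your spare plates confirm it.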